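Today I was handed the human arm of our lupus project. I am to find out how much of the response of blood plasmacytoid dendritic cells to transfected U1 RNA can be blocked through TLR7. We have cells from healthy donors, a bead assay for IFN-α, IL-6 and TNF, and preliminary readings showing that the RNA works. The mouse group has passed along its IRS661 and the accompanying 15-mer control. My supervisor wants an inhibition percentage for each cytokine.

Each percentage depends on its denominator, so I need to know that my control does nothing. I cannot assume that of this 15-mer. In mouse pDCs it can induce IL-6 and IFN-α unaided and enhance agonist-driven IL-6, while agonist-driven IFN-α hardly shifts. That knowledge comes from a single laboratory and does not establish activity in human cells. Still, similar behaviour here would make me overstate inhibition, and the oligo does not even match the antagonist's length.

I will start with two scrambles of IRS661, unless I can find one already tested. Both will be 20-mers with its base composition and phosphorothioate linkages throughout. I will check that the 5′ inhibitory motif is gone and that shuffling has created no CpGs or guanine stretches. Every oligo goes in at 1 µM.

Scrambling only gives me candidates, so the wells without RNA are essential. For each donor, I will put vehicle, each scramble and IRS661 into medium alone, transfection reagent alone and complexed U1 RNA. I will read all three cytokines everywhere, because passing on one does not clear the others.

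I will accept a scramble that leaves RNA-free wells at baseline and gives a stimulated ratio to vehicle near one. Donors vary widely, so I will form ratios within donors and use enough donors to make the uncertainty small beside the expected blockade. A scramble that stimulates is out. One that inhibits would hide part of the blockade, so I would titrate it down alongside IRS661. If human cells need more antagonist, I must validate again at that dose.

Finally, I will subtract each donor's unstimulated vehicle value and calculate 100 × [1 − (IRS661 response / vehicle response)]. I will then substitute the scramble response for vehicle. If the percentages disagree, I have a control problem to resolve before reporting.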